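# Keep the test substrate out of reversion precultures

When you restore a wild-type allele in bacteria evolved to bypass a metabolic block, preculturing on the test substrate plus a rescuing supplement can make a necessary mutation look dispensable. Some revertant cultures stay flat, while others grow within hours to days and carry new mutations in the restored gene.

Replace the test substrate in the preculture with one that feeds the same side of the block. For a glycerol assay with lower glycolysis blocked, use xylose plus succinate instead of glycerol plus succinate, and expect revertants to stay flat for at least five days.

The likely reason is that the test substrate favors suppressor mutants even in a permissive medium, so they multiply before the assay begins. Washing alone does not prevent this escape.

1. Start about eight independent precultures from separate verified colonies in M9 with xylose and 40 mM succinate. For xylose, 5 to 10 mM is a starting guess. Preculture the evolved parent in the same medium as a control.
2. Wash three times in carbon-free M9, pelleting at 6,000 × g for three minutes.
3. Inoculate at OD600 0.01 into M9 with 20 mM glycerol. Include succinate-supplemented wells to confirm viability.
4. Follow growth for at least five days. Plot each culture separately, because averaging hides escape.
5. Sequence the whole restored gene from any revertant culture that grows. Checking only the original site misses new substitutions.

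A growing parent alongside viable but nongrowing revertants supports necessity. Erratic growth suggests suppressors, whereas uniform growth without new mutations suggests the allele is dispensable.

This holds for serA reversion in one glycerol-evolved E. coli Δeno background. Elsewhere, the swap is still the best bet, especially when many different mutations can recreate the phenotype. The usual preculture remains fine where revertants consistently stay flat after it.

If you work with another gene, organism or substrate pair, check first by splitting revertant and parent colonies between the usual and substitute precultures, then plating known numbers of washed cells on the test substrate alone and on permissive medium. Adopt the substitute if it eliminates early revertant colonies on the test substrate while revertants stay viable and the parent still grows well.

If escape persists, first try restreaking stocks to single colonies on plates without the test substrate, with minimal passaging. Remember that maintenance media and freezer stocks can contain glycerol.

By default, preculture without the test substrate, and sequence any growing revertant before calling a mutation dispensable.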